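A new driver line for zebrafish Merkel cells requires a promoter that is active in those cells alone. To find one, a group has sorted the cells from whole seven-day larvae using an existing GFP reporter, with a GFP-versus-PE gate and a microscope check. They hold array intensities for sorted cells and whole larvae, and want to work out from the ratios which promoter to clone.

Each intensity is signal plus background b. A gene expressed at level x in just one cell type therefore gives (s·x + b)/(r·x + b), where s and r are that type's sorted and whole-larva RNA shares.

Only abundant transcripts approach s/r. Stray pancreatic cells, which can survive both checks, would approach thirtyfold with hypothetical shares of 3% and 0.1%. Modest Merkel transcripts could score far lower, so the winning promoter might drive pancreatic expression.

Exclude blocks of digestive genes, look down to the ranks of known Merkel-specific markers, and clone only after confirming expression by in situ hybridization in intact fish.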